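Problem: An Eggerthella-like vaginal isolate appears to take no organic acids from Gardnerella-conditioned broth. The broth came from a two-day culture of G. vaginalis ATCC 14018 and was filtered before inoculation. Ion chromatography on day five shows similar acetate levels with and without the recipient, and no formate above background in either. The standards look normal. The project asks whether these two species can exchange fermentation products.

Likely cause: The donor supplied no formate. Although it is the type strain, ATCC 14018 is atypical in having a premature stop in its pyruvate formate-lyase gene and no detectable formate output. Your recipient's ability to consume formate went untested.

Remedy: Remake the broth with UPII 315-A, which shares the usual Gardnerella ability to release formate. Before scaling up, inspect that strain's pathway genes and confirm secretion in three 48-hour cultures against sterile medium. Then repeat the five-day comparison. Always rank verified function above type status when selecting donors.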